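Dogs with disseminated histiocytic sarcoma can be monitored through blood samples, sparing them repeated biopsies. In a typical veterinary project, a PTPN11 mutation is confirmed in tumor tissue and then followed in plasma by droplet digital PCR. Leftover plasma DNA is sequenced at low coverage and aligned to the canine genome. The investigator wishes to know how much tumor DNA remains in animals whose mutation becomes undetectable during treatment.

An undetectable mutation is a statement about one site. The remaining genome may still show substantial tumor signal, so the PCR detection limit should never be converted into a maximum burden.

Copy number estimation has a separate weakness. In human plasma, ichorCNA sometimes bottoms out around 5%, even with 6× coverage and low-purity settings. Elsewhere it commonly yields less than 3%, or zero despite tumor DNA being present. These figures cannot be assumed for dogs, which makes local calibration the essential step.

Build a canine reference panel, then analyze additional healthy dogs and affected dogs independently known to have little disease. The latter reveal background that healthy animals may lack. Among mutation-positive samples, correlate the two measurements within allele fraction quartiles, and designate any flat lower region unquantifiable.

A PCR-negative dog scoring far above this floor plausibly has real circulating tumor DNA. Seek the same gains and losses in its tumor and neighboring draws, and consult its clinical course. Performance remains unestablished for minimal residual disease and tumors with few copy number changes.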